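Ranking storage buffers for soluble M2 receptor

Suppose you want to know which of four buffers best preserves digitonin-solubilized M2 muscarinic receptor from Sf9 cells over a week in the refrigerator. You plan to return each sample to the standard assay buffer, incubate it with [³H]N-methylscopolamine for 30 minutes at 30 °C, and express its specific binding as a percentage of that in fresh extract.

Incubate fresh and stored samples for 15 hours instead. In this preparation, binding peaks near 20 minutes, drops markedly, and then holds from 9 to 21 hours. A 30-minute assay would rank your buffers on a temporary excess of binding. Waiting five dissociation half-lives is no safeguard, since the peak occurs despite single-exponential dissociation. Use readings at 9, 15, and 21 hours if you need to confirm the timing. The drop stops, so it is not continuing inactivation of the whole sample. Divide stored by fresh binding at 15 hours, and choose the buffer that retains the most.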